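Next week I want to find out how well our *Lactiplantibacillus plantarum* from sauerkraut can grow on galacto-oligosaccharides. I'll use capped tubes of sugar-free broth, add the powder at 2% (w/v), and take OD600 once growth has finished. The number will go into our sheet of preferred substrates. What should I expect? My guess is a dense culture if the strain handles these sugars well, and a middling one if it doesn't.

I have only one sugar concentration here, and it is a high one. That makes a middling result ambiguous, because final OD doesn't always rise with substrate. *B. infantis* ATCC 15697 on 2′-fucosyllactose, in microplates of modified MRS, tops out at 0.4–0.8% and reaches little more than half as much at 2%. The reason is unknown, and simple buildup of acid or end products probably isn't it.

My organism, sugar and vessel are all different, so I can't predict the same drop, but I should look for it.

I'll set up matching tubes at 0.2, 0.4, 0.6, 0.8, 1, 1.5, 1.8 and 2%, all with the same broth strength. At 72 hours I'll resuspend them and take both OD and pH. Should the richer tubes be less turbid and more acidic, I'll repeat with stronger buffering. Should they be less turbid but no more acidic, acid alone is an unlikely explanation.

Either way, the sheet gets the OD near this strain's own best concentration, with that concentration written beside it.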